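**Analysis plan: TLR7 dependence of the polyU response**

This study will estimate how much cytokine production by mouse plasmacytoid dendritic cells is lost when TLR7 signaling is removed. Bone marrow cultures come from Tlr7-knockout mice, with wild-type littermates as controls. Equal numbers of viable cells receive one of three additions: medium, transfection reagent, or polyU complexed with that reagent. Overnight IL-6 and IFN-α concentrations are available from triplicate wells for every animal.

Compare knockout with wild-type cultures directly, using the littermates as the reference. Average the triplicates first so that each mouse contributes one value per condition. For each cytokine, subtract that animal's reagent-only value from its polyU value. Estimate the fraction lost as 1 − (mean knockout response / mean wild-type response), and report a 95% confidence interval based on variation among mice, accounting for litter and culture batch. Show the medium and reagent-only values as well, so that readers can see any baseline difference between genotypes.

Extra validation of the reference would be needed if TLR7 were blocked with a phosphorothioate oligonucleotide such as IRS661. Its traditional 15-nucleotide control can induce cytokines in these cells and raise polyU-driven IL-6, making blockade appear larger than it is. Such designs need an equimolar scramble, checked on every readout with and without agonist.

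Here the receptor is removed genetically, and neither group receives an antagonist or control oligo. That source of bias is absent, so the ordinary genotype comparison will proceed without additional arms.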